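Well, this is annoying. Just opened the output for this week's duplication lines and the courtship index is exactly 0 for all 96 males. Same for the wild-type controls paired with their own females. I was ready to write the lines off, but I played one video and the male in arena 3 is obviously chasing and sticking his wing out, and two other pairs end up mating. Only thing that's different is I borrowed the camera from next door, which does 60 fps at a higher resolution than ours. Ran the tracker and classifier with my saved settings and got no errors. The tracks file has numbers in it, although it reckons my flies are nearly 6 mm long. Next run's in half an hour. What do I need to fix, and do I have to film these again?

Your saved settings almost certainly still hold the old camera's calibration, and you shouldn't need to film again. A fly is about 2.5 mm long, so your distances are inflated more than twofold, and a male right behind a female looks too far away to be courting. The frame rate is probably wrong too, which distorts speeds and bout durations.

Measure a known arena diameter in a new video, enter the correct pixels per mm and set 60 fps. Redraw the arenas and rescale anything specified in pixels or frames, such as blob size or minimum bout length. Then rerun tracking and classification on the video you watched, using a fresh output folder so that cached features aren't reused. You should get normal body lengths and courtship in arena 3.

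If the lengths are right but the scores stay at zero, check the tracking overlay for missed wings and adjust the thresholds. If that looks fine, the classifier may depend on the old format, so downsample copies to your usual frame rate and pixels per mm. Compare a few males with hand scores before running all 96.

Go ahead with the next run. Just film a ruler at arena height first, before anyone moves the camera.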